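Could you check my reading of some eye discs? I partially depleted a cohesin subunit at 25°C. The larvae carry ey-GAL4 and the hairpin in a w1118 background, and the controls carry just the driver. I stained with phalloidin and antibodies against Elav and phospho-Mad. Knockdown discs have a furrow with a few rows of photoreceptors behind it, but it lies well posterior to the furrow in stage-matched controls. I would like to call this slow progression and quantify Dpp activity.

Discs like these arise when differentiation starts at the posterior margin and then advances too slowly. Such a diagnosis can be distorted when the animals also carry a reporter such as dpp-lacZ, which may worsen a partial knockdown while leaving controls normal. Your larvae carry only the driver and hairpin, and you detected signaling by antibody after fixation, so go ahead. Report impaired progression, count ommatidial rows, and compare background-subtracted phospho-Mad profiles across the furrow, using identical imaging settings for both genotypes.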